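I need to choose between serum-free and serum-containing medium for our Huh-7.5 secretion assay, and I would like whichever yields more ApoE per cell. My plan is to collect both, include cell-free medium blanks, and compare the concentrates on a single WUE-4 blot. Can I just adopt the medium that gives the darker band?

Your two culture conditions could leave ApoE differently sialylated. Sialic acid cuts the WUE-4 signal from Huh-7.5 ApoE even after denaturation, so the darker lane might hold less sialylated protein without holding more protein. Running them side by side cannot separate those possibilities.

Before loading, give both sets of harvested concentrates an hour with neuraminidase at 37°C, and incubate duplicate aliquots with buffer only. Check that the enzyme shifts the upper bands down into a faster band. Then pick your medium by the digested signal per cell, after accounting for the blanks.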